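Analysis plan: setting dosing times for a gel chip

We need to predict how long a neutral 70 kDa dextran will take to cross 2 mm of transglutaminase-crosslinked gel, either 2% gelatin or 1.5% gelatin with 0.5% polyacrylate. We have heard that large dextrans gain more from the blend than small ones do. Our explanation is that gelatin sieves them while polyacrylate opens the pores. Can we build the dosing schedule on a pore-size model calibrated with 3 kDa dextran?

The schedule will rest on direct measurements at 70 kDa, because sieving is only a possible explanation. Wider pores alone would not let a large dextran overtake a small one. Residual tracer charge or unequal diffusion correction could also contribute. Nor can the reversal be assigned to polymer charge, since the blend contains less gelatin and may crosslink differently.

The effect itself is large enough to spoil a schedule. Relative to 3 kDa dextran, 70 kDa dextran moves about half as fast in gelatin and about 1.5 times as fast in the blend, so a small tracer can understate the blend's advantage about threefold. Results differ between laboratories, and we will check the pattern in our own gels as follows.

1. We will run 3, 10 and 70 kDa neutral fluorescent dextrans in parallel, each at 100 µM, after checking for residual charge. Each will have at least three channels per gel.
2. All runs will use the dosing medium. In gelatin, serum-containing medium gives a little over half the mobility seen in buffered saline, which would nearly double the crossing time.
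3. We will calculate E = IR/L from current, measured resistance and channel length, remeasuring resistance during long runs. We will use about 1 V/mm at a depth of 0.4 mm, as thicker gels may overheat.
4. Front velocities from equal periods with the field on and then off will give μ = (v_on − v_off)/E.
5. We will report these values as tracer transport, with a between-gel ratio and uncertainty for each size. Ratios will be pooled only if they agree within error.
6. We will estimate crossing time as t = d/(μE), with d = 2 mm. This step assumes steady drift and neglects diffusive spreading.

We will leave out the pore model and set each gel's dosing time from its own 70 kDa mobility.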